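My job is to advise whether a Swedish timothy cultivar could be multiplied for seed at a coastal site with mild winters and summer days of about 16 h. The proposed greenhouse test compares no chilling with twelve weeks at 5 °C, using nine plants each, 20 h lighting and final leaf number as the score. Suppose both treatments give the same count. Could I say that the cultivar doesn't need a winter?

That would be an argument from no difference, measured indirectly and under conditions unlike the destination. A null means little if the measure can sit still while the outcome changes, or if the test conditions offer another route to that outcome.

Both could apply. Leaves would be speaking for seed heads, yet timothy can make few leaves without flowering at all, possibly because it puts its growth into side tillers. And it is a particular fact about this grass that very long days can replace cold in northern types. Both errors favour approving the site, where we might then grow plenty of foliage and little seed.

So I could only write "cold requirement undetermined". Flat leaf counts are common in timothy even when chilling is needed for heading, and heading without cold at 20 h wouldn't show that it can do so at 16 h.

I'll ask for the main comparison at 16 h and 15–20 °C, keeping 20 h as an extra treatment. We'll record heading dates and the proportion heading for about 100 days, and distinguish generative tillers from vegetative or elongating ones. If unchilled plants head as promptly and completely as chilled ones, and do so again in a repeat, I can report "unresponsive to cold at 16 h".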